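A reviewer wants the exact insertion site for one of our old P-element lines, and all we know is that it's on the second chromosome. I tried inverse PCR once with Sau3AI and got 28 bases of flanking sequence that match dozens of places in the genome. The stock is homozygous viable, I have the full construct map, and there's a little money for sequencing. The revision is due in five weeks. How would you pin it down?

I'd repeat the inverse PCR with different enzymes from both ends of the element. You probably just hit a Sau3AI site close to the insertion, although the multiple matches could also mean that it sits in a repeat. Longer flanks address both problems.

1. Recheck your read today. Trim all vector sequence, remove anything beyond the first Sau3AI site, and search for full-length matches on chromosome 2. If only a few remain, test each with a genomic primer paired with an outward-facing P primer. If it matches a transposon, arrange long-read sequencing now.
2. In week one, digest DNA from about 30 flies separately with HinP1I, MspI and one or two six-cutters. Use your map to confirm that each primer pair lies between the element's end and the first internal cut. Inactivate or remove the enzyme, then ligate about two flies' worth of DNA in 200 to 400 µl overnight, since dilution favours circles.
3. Run nested PCR for both ends with a two to three minute extension, and Sanger sequence the clean bands, favouring the longest. The two flanks should map to the same place and share the 8 bp target duplication. Splinkerette PCR is a good alternative if circularisation is unreliable.
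4. If you have no unique flank by the end of week two, send high molecular weight DNA for Nanopore whole-genome sequencing. About 15 to 20-fold coverage, roughly 3 to 4 Gb, is plenty. Extract reads containing construct sequence and map their flanks, remembering that mini-white, if present, also matches the native white locus. Long reads can span a repeat, including one absent from the reference, where short reads often fail. Get a quote and turnaround time now, and start expanding the stock.
5. Confirm the site by PCR and sequencing across both junctions, with wild type as a control. Primers spanning the site should give the short empty-site band in wild type but not in your homozygotes, provided they sit in unique sequence.

Give the reviewer the coordinate, genome release, orientation and nearest gene. If the stock came from a public collection, check FlyBase before ordering anything, as someone may already have mapped it.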